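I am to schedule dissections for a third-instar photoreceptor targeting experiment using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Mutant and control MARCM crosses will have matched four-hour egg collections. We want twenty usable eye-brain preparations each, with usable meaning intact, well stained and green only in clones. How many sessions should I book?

Age differences are the obvious worry, but the matched collections take care of those. I am less comfortable with an acceptance rule that requires a suppressed signal to be wholly absent. Suppression often leaves something behind. Software set to cancel the variation in a speaker's vowels can still send much of it to the headphones, probably through tracking and filtering errors. If Gal80 likewise delivers less than its name promises, I will reject sound preparations and never fill my quota.

In this genotype there is a known, unexplained exception: Bolwig's nerve is green despite Tub-Gal80. Even without clones, I should see one bundle running through the optic stalk into the brain. I'll spend the first session learning it in unshocked larvae of the full genotype. Then I'll rewrite the rule to accept the nerve but exclude it from counts, suspect missing Gal80 when the whole photoreceptor field glows, and book the remaining sessions from the yield under that rule.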